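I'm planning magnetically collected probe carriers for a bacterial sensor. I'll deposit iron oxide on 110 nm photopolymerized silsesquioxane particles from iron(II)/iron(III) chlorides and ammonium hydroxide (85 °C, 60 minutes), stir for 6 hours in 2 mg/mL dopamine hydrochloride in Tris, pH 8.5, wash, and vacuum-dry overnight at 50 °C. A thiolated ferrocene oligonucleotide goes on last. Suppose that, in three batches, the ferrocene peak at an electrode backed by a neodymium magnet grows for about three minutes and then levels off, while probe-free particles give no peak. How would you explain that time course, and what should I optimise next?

Probe-free particles give no peak, so the signal comes from the ferrocene probe. Its growth is what you would expect as the magnet draws carriers onto the electrode. It levels off when either the nearby suspension is depleted or the surface is covered, since particles in outer layers are too far away to transfer electrons efficiently.

Polydopamine does add non-magnetic mass, and you might wonder whether it slows collection. Six hours should give a shell of only roughly ten nanometres or so, and neither that mild coating step nor drying at 50 °C should destroy the oxide's magnetism. More directly, three batches reach a plateau in about three minutes, so the coated particles are magnetic enough for the job.

The time course therefore reflects rapid magnetic accumulation. Fix collection at about four minutes and optimise particle concentration next. A plateau that rises with concentration indicates limited supply, while one that stays constant indicates a covered surface. Choose a loading just below saturation, then tune probe density for a strong, reproducible peak.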